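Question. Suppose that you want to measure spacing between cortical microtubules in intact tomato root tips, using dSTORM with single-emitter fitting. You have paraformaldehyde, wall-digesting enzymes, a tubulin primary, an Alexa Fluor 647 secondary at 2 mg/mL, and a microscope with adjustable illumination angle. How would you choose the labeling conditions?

Model answer. The target is dense, lies within thick tissue, and must be located molecule by molecule. In that combination, extra label can cost information: simultaneous flashes merge, and unfocused light makes every position less certain.

Tomato walls should restrict TIRF, forcing deeper illumination, while bundles pack dyes together. Generous staining could therefore blur neighbors into one filament and inflate the apparent spacing.

In whole Arabidopsis roots, the customary 1-10 µg/mL of secondary can prevent reconstruction, and about 0.04-0.1 µg/mL can work. Reports are mixed, and for tomato this is only a suspicion, to be settled by titration. Hold the primary near 1 µg/mL. Compare secondary at 0.02, 0.04 (1:50,000), 0.1 and 0.4 µg/mL against a conventional 2 µg/mL. If excess label is the problem, dilution should reduce haze and separate the blinks. Select the best background-inclusive localization precision at which filaments remain continuous.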